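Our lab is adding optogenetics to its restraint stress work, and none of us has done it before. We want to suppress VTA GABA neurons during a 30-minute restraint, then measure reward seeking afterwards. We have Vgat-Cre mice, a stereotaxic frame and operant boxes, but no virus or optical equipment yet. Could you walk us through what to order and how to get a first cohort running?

I'd use the halorhodopsin eNpHR3.0, which can keep VTA GABA neurons suppressed for 30 minutes. Avoid eArch3.0 here, because its effect can fade within a minute of steady light, leaving most of the restraint weakly inhibited. This may not hold in every lab, so check it in your pilot. The soma-targeted chloride channel stGtACR2 is a fallback that needs little light (2 to 3 mW at 473 nm) and so limits heating.

Order AAV5-Ef1a-DIO-eNpHR3.0-EYFP and a Cre-dependent fluorophore control from Addgene. You'll also need a nanoliter injector, 532 or 561 nm laser, goggles, pulse generator, power meter, splitter, patch cords, sleeves, dental cement and 200 µm, 0.22 NA fiber implants, 5 mm long.

Inject 500 nL per side at a few times 10¹² vg/mL and 100 nL/min, around AP −3.2, ML ±0.5, DV −4.4 mm from bregma. Wait ten minutes before withdrawing. Angle the fibers 10°, adjusting coordinates so they end 0.3 mm above the injections. Allow four weeks for expression, training recovered mice to nosepoke for sucrose and habituating them to tethering.

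Pilot three or four mice to check placement and, with a recording lab's help, that suppression lasts. Brief pulses can't show this, so follow firing through all 30 minutes and after light offset. Start at about 10 mW per tip continuously, ramping down at the end to limit rebound.

Then cross opsin or control with restraint or no restraint, using 10 to 12 mice per group, balanced for baseline responding. Illuminate everyone, since light heats tissue and inhibition can itself be rewarding, and measure rewards earned, latency and locomotion afterwards. Cut a slot in the restrainers so that connected mice slide straight in.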